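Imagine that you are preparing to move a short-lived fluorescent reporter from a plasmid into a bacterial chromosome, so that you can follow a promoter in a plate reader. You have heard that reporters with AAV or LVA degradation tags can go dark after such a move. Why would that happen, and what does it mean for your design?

**1. Why can the signal disappear?**

The disappearance is real in at least one Salmonella strain, even with a strong promoter. The probable reason is that a lone gene copy makes less protein, but the mechanism is unsettled. Proteases may destroy the protein before it turns fluorescent. Alternatively, they may remove mature protein too fast for detection, while a plasmid's output swamps them.

**2. Will it happen in your cells?**

You have to find out, because laboratories report different outcomes and the effect is not established for other loci or species, including E. coli. Integrate untagged, AAV and slower ASV versions behind your promoter. Read three independent cultures of each beside nonfluorescent cells, making sure that the untagged one is plainly visible.

**3. What should you build first?**

Build mNeonGreen-ASV. In that Salmonella strain it keeps somewhat over half its brightness and halves in about an hour, while ASV clears eGFP, mCerulean and mScarlet-I more slowly. If your AAV version is visible, choose by decay rate. If it is dark, use ASV when that is bright and quick enough, and otherwise return to a plasmid.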